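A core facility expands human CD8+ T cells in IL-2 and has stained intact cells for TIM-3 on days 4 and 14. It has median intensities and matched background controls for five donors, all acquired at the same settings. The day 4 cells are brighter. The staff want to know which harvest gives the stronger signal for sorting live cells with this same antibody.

A cell's TIM-3 consists of an exposed pool, E, and an internal pool, I. Saturating antibody on intact cells reaches only the first, so measured intensity is M = kE + B, where k is a staining constant and B is background. Therefore, E(late)/E(early) = [M(late) − B(late)]/[M(early) − B(early)].

This ratio can mislead when the question concerns overall expression, E + I, because late effectors can accumulate protein internally. A live sort, however, depends only on E, so I never enters the calculation. Compute the ratio for each donor as usual and choose the brighter harvest, day 4.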